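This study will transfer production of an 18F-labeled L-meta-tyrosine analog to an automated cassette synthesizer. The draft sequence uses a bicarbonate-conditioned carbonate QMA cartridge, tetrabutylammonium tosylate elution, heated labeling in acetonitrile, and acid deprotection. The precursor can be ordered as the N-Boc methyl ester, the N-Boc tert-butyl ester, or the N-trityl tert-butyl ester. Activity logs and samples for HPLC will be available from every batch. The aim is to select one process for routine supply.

The primary endpoint will be enantiomeric excess, ee = 100 × (S − R)/(S + R), calculated from chiral HPLC areas after a racemic standard has been resolved. Each product will be compared with its own precursor lot, because yield and achiral purity cannot reveal racemization.

Protecting groups will be selected first. Tosylate carries base off the resin in a cassette just as it does by hand, so the N-Boc methyl ester is expected to lose most of its ee. The N-Boc tert-butyl ester should lose a modest share. The N-trityl tert-butyl ester, which should lose almost none even with hydroxide, is the lead candidate. Because this ordering is provisional, all candidates will be labeled under identical conditions.

A 2 mL water rinse will replace bicarbonate conditioning, which raises eluate basicity. Any other conditioning will be screened on spare cartridges by measuring the pH of 4 mg of tosylate salt in 0.5 mL of water before and after passage. Aqueous pH only suggests basicity in acetonitrile and will not substitute for ee.

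A large ee loss will prompt a change of protection before any elution adjustments.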